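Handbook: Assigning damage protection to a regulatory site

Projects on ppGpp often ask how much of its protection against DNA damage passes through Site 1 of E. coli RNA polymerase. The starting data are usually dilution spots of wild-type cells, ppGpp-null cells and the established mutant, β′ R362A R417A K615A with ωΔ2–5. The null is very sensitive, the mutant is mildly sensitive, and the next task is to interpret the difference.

1. Hold off on proposing other targets. The established allele came from low-resolution structures and mainly removes phosphate contacts. Most of the guanine pocket remains, so its phenotype can greatly understate the site's role. Residual binding is the plausible, unproven explanation.

2. Build β′ K615A I619A D622A Q623A with ω intact. This matters most, because removing guanine packing and recognition along with a backbone contact brings sensitivity close to ppGpp-null levels.

3. Verify binding loss in elongation complexes, the relevant state. Titrate wild-type and mutant complexes against 0.1 µM radiolabeled ppGpp, spot onto nitrocellulose, and fit fraction bound = Bmax × C/(Kd + C), where C is complex concentration. Expect a wild-type Kd around 17 µM and pocket-mutant binding too weak to fit. Precipitation above 12.5 µM makes affinities approximate.

4. Repeat the survival series, adding the pocket mutation in a ppGpp-null background at doses that leave survivors. It should add no sensitivity there, which matters because this polymerase itself pauses less.

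5. Confirm growth without amino acids, to show that starvation responses persist.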